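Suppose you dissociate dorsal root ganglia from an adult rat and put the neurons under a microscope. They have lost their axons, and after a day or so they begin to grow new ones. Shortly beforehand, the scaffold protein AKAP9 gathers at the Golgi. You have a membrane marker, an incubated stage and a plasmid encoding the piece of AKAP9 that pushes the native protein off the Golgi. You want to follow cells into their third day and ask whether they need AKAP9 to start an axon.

A dying neuron grows no axon, so it looks just like a blocked one. That fragment serves for readouts at 24 to 36 hours, but it reduces viability too much for longer films. Instead, nucleofect a BFP-marked CRISPR construct against AKAP9 before plating, with a non-targeting guide as your control. Knockout acts quickly enough in these cells. Confirm protein loss by staining at 48 hours, since the evidence for depletion is thin. Film from 24 to 64 hours, score initiation among viable, initially axonless neurons, and check that survival matches controls.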